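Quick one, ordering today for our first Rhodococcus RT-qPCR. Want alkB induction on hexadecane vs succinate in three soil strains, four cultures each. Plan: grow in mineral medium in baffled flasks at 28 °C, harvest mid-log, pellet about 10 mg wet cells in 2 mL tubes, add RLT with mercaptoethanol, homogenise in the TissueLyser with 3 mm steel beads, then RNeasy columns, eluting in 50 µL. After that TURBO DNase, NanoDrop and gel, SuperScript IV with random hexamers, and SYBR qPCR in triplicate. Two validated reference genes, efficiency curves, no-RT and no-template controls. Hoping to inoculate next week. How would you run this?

Following the cells from flask to column, I pause first at lysis. Rhodococcus has a tough envelope of peptidoglycan, arabinogalactan and mycolic acids, which RLT alone opens poorly. Steel beads of 3 mm break up tissue well, but provide too few contacts to rupture cells roughly a micron across. The likely result is very little RNA, drawn disproportionately from damaged or fragile cells. The NanoDrop and gel would reveal the poor yield, but only after the cultures were spent.

Harvesting is my other concern. Rhodococcus grown on hexadecane tends to be hydrophobic, clinging to oil droplets and forming buoyant clumps. Spinning can therefore leave much of the biomass in a surface layer. Keeping only the pellet could discard the cells most actively using alkane and understate induction, which reference genes would not correct.

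The rest worries me less. Traces of hexadecane should largely wash out on the column, and 10 mg of wet cells is unlikely to overload it. The GC-rich RNA suits SuperScript IV with random hexamers, while TURBO DNase and no-RT controls cover genomic DNA. Strains can carry several divergent alkB genes, but efficiency curves in each strain should expose poor priming, with the result applying to whichever copy the primers target.

I would run it with two changes. First, order 0.1 mm zirconia-silica beads today in place of the steel, and beat in RLT with mercaptoethanol at about 30 Hz, starting with roughly three two-minute bursts and cooling between them. Second, harvest both conditions by rapid vacuum filtration, including floating clumps, and transfer the biomass straight into the lysis tubes. I'm quite sure the steel beads risk a failed extraction, and moderately sure about the harvest bias, since buoyancy varies between strains.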